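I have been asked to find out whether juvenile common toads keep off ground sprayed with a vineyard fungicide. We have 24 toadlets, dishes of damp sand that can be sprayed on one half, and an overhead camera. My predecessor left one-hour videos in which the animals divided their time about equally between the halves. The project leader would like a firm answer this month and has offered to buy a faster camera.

I should record each toad for about 24 hours, with infrared light overnight. In one hour some will barely move, and avoidance may emerge only as they choose resting places. An even split at first is therefore compatible with strong avoidance later, and its confidence interval covers only that hour. A faster camera would just describe the same hour more finely. One position every 15 minutes all day will do, and I will compare the animals' treated-side percentages with 50%. Nobody knows the minimum adequate duration, so I will extend recording if cumulative occupancy is still drifting.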